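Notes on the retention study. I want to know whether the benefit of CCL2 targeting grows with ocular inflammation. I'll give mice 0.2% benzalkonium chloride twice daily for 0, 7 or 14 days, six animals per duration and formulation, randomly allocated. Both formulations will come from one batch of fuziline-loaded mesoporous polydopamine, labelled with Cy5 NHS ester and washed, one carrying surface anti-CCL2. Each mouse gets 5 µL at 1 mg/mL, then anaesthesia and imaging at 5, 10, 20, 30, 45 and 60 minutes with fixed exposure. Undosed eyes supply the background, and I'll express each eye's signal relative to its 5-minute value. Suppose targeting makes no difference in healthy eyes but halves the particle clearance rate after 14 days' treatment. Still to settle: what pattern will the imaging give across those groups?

Your camera reports Cy5 light escaping from the eye, so the first question is whether that follows particle number. Polydopamine does quench nearby dye, but both formulations share a core batch, and any constant loss of brightness cancels when you divide by the 5-minute value. Absorption by neighbouring particles is different because it eases as they clear. At 1 mg/mL in a film tens to a hundred micrometres thick, I would roughly estimate losses of a few percent to 20 percent. That could flatten the early curves slightly in both arms, but should not hide a twofold rate difference.

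Released dye could also give signal, especially on a damaged cornea. To dominate, it would have to escape quenching and linger in quantity, which is unlikely within an hour for washed, largely covalently labelled particles.

Then consider what you would see if targeting did nothing. Benzalkonium chloride alters tears and roughens the epithelium, while anaesthesia suppresses blinking, so retention could change with treatment duration anyway. However, both formulations would change together. Your untargeted group at each duration accounts for this, so the evidence for targeting is the separation between matched curves.

Under your supposition, expect overlapping declines in healthy eyes and a clearly slower decline for targeted particles at 14 days, with all curves starting at 100 percent. For roughly exponential clearance, the targeted half-life will double and its remaining fraction will be the square root of the untargeted one. For example, 25 percent remaining without antibody would correspond to about 50 percent with it. Day 7 will probably be intermediate, although your supposition does not fix that. Compare the ratio of fitted clearance rates, targeted over untargeted, which should fall from about 1 at day 0 to about 0.5 at day 14.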